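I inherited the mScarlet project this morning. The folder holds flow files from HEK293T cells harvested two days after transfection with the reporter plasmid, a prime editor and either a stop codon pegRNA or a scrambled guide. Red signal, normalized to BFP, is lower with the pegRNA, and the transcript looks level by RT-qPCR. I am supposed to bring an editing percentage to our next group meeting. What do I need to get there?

I could quote the dimming, but that would probably be too high. Just targeting a nickase to mScarlet can reduce protein with no edit and no fall in mRNA, so the level qPCR settles nothing. The scrambled guide misses this because it never takes the enzyme there.

I'll repeat the transfection, adding H840A nickase without reverse transcriptase, paired with our pegRNA. Its fractional drop from the scrambled wells is my background. Then I'll deep-sequence DNA from the same harvest and present exact-edit reads over all aligned reads as the percentage.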